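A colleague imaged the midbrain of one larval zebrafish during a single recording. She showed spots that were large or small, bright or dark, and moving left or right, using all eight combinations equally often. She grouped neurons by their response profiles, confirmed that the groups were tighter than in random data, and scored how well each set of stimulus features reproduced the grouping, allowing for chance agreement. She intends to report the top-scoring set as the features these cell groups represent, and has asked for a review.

Neurons encoding the same variable point in nearly the same direction once their responses are centred and scaled to unit length, apart from sign. The angle between two such groups is set by the correlation between their variables.

This is why maximising adjusted mutual information between clusters and nearest-variable assignments can give too low a count. Strongly correlated variables produce neighbouring groups, and differences between pooled sessions can blur them into one. In that situation, the count needs separate support.

Her design crosses the three features completely, so every pairwise correlation is zero and their axes are 90 degrees apart. Nothing was pooled across sessions, and she has already established that clusters exist. Neither source of merging applies, so the mild penalty that chance correction places on extra variables is little cause for concern.

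Her approach is appropriate. She should report the top-scoring set, including its size, along with the grid of scores and the usual jackknife of its stability. There is no reason to add variables beyond that set.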